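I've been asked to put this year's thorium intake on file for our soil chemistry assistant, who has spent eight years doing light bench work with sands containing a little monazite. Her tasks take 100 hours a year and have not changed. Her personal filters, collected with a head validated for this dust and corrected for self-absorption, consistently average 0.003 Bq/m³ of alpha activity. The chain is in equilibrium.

Would her long service justify urine or lung measurements? I would want them for someone heavily exposed, whose job-average air record might hide a much larger intake. But her own corrected filters show very little activity.

I calculate 0.003 × 100 × 1.2 m³/h ÷ 6 chain alphas = 0.06 Bq of thorium-232 a year. Since 1 Bq/day eventually gives roughly 0.2 mBq/day in urine, she would excrete about 0.00003 mBq/day. Even tenfold more would be undetectable. I will record 0.06 Bq and continue ordinary air sampling.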